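Anyone accustomed to flat cell cultures would assume that a morpholino, a synthetic molecule that makes cells skip an RNA segment, acts most strongly within days. In mature lab-grown retinal tissue, its effect can climb for weeks, possibly because entry and RNA replacement are slow. An early test makes a useful molecule look feeble.

The difficulty is general. A timetable inherited from something quick cannot distinguish "not yet" from "never".

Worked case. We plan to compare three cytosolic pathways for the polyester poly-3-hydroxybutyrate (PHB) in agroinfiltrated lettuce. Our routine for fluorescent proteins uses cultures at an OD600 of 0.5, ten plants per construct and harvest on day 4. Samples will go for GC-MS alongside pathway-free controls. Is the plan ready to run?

The routine takes its endpoint from a rapid readout and applies it to a product that must build up. Fluorescent proteins correspond to the flat cultures, and polymer to the gradual retinal response. All three pathways could therefore be rejected before any has had time to register. The match is incomplete, however: morpholinos probably persist, whereas transient expression fades, so waiting alone may not suffice.

In Nicotiana benthamiana, cytosolic PHB can be undetectable at the reporter peak on days 3–5, yet quantifiable on day 13 after renewed infiltration. Slow accumulation is the probable reason. Lettuce may differ, so run a pilot first. Sample some plants on day 4, re-infiltrate the marked areas of the rest on day 5 with fresh cultures, controls included, and harvest those on day 13. Record damage without assuming that toxicity demands an early finish. Adopt a schedule only when a reference pathway exceeds both the controls and the quantification limit.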